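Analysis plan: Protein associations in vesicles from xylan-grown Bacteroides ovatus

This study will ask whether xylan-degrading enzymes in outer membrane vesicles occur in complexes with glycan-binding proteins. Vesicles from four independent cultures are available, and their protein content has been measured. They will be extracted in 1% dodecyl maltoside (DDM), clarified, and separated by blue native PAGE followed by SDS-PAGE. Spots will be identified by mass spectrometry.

Resolution will be assessed before any association is scored. Clarification leaves solubilised lipid in the sample, which may smear proteins and make true partners appear unrelated.

Before dye addition, cold extract will be diluted tenfold in native sample buffer containing 0.5% DDM and restored to its initial volume by ultrafiltration through 100 kDa regenerated cellulose. Part will receive a second wash in 0.1% DDM. Because evidence for this treatment is sparse, the first run will compare zero, one and two washes at equal, freshly measured protein loads. We will use the fewest washes that produce compact spots, checking filtrates for lost enzymes and gels for signs of dissociation.

Proteins will count as candidate partners when their spots align vertically. Smeared proteins will be recorded as unresolved, and native masses will be reported as approximate. Improved resolution will not be taken as proof of lipid removal.

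If streaking remains, extracts will be fractionated on a glycerol gradient containing detergent, and the fractions richest in the enzymes will be analysed.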